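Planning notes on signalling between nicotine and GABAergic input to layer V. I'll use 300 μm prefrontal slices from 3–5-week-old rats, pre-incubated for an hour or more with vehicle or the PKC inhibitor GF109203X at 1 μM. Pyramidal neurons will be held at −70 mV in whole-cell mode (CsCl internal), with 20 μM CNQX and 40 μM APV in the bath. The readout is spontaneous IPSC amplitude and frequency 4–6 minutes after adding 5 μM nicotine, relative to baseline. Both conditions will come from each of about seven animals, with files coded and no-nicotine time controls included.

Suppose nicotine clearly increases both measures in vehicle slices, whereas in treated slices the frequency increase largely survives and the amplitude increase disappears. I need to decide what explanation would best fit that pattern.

GF109203X enters cells and competes with ATP at conventional and novel PKC isoforms, so pre-incubation inhibits PKC in both interneurons and pyramidal cells. With glutamate receptors blocked, IPSC frequency mainly reflects interneuron firing and release probability. Amplitude reflects both the GABA released per event and postsynaptic GABA-A responsiveness.

Could the drug be acting on something else? Substantial block of the nicotinic receptors driving release, or general damage to the slice, should remove the frequency response too, yet that largely survives. Some other kinases, including RSK and GSK-3, can be inhibited in this range, but they would have to mediate a selective amplitude increase within minutes. PKC is the more potently inhibited target, responds rapidly to calcium, and regulates both transmitter release and GABA-A receptors. At a conventional 1 μM in slices, it remains the best candidate.

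The best fit is therefore that nicotine has two separable effects. It raises event frequency largely independently of PKC, probably by directly depolarising interneurons or their terminals. It also enlarges events through a PKC-dependent step, plausibly triggered by calcium entry following nicotinic receptor activation.

That step could be enhanced postsynaptic GABA-A function or larger action-potential-driven release, since spontaneous IPSCs recorded without TTX reflect both. I will describe the amplitude increase as likely PKC-dependent without assigning it to either side of the synapse, and test the treatment-by-nicotine interaction for each measure with animal as the unit of replication.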